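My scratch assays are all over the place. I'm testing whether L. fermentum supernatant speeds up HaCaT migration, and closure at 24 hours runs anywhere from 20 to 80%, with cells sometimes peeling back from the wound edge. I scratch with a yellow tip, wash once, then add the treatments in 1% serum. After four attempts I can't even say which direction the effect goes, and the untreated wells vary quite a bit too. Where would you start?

I'd start with the wound itself, because peeling edges and variable controls suggest uneven scratches. HaCaTs hold together as a sheet, so a tip easily lifts flaps, especially when they're overgrown. Seed a fixed number and scratch as soon as they're confluent, using a fresh tip held upright in one steady stroke along a sterile guide. Wash twice gently with warm medium, and exclude wells with lifted edges before treating. If peeling continues, coat with collagen I or switch to silicone culture inserts, which leave a uniform gap of about 500 µm.

Next comes measurement. Mark the underside of the plate and photograph the same three positions per well at 0, 8, 16 and 24 hours, with at least three wells per condition. Report the distance migrated, calculated from the change in wound area divided by wound length, since percentage closure makes narrow scratches look faster.

The supernatant could also be pulling both ways, with acid and broth slowing the cells and masking any stimulation. Use aliquots of one filtered batch, neutralised to pH 7.4, alongside matching uninoculated broth. MRS alone harms some lines at a few percent, so check HaCaT viability with both over 24 hours in your 1% serum, using twofold dilutions from 4% to about 0.06% and going higher if tolerated. Keep to doses where broth leaves about 90% viability, as a matched control can't rescue a migration assay in damaged cells, and toxicity can cause peeling too.

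Before another full experiment, run a plate with just your 1% serum control and EGF at 10 ng/mL, six wells each, plus a few at your top supernatant dose. Peeling at time zero points to the scratch, later peeling only with supernatant points to toxicity, and later peeling everywhere suggests poor attachment or too little serum, so try coating or 2%. Move on once controls agree within about ten percentage points and EGF is clearly faster.

If an effect then appears, confirm it with three independent supernatant batches, and include a run with mitomycin C (typically 10 µg/mL for two hours, washed out before scratching) to separate migration from proliferation.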